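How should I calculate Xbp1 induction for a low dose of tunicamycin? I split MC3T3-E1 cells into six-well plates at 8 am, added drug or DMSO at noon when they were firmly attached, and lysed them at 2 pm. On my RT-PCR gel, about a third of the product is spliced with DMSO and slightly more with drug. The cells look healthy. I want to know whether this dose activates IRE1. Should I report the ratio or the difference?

Neither will answer your question until you repeat the experiment with cells seeded the day before. Passaging alone causes substantial Xbp1 splicing in MC3T3-E1 cells. It peaks about 6 hours after plating, exactly when you lysed them, and returns to baseline by 24 hours.

Your DMSO lane reveals that background, but it does not represent resting cells. Dividing by it probably understates induction. Subtracting it assumes that the drug and plating responses add, which may fail as splicing saturates. A weak drug effect could be hidden either way.

Here is how to repeat it.

1. Seed at least 24 hours before adding drug. Allow for roughly one doubling per day so that the wells are still subconfluent at lysis.
2. Use the same plating surface and time since plating for every condition, and record both. Firm attachment does not show that the cells have recovered.
3. Treat with tunicamycin or DMSO and harvest the wells together. Include a positive control, such as 2 mM DTT for 6 hours, also started after the full recovery.
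4. Amplify across the 26-nucleotide intron. Measure the spliced (S) and unspliced (U) band intensities and calculate S/(S + U). Report the DMSO fraction alongside the fold change.
5. Compare the DMSO wells with a subconfluent culture left undisturbed for about 48 hours. If the DMSO wells show more splicing, allow a longer recovery.

Lifting the cells with EDTA alone will not rescue the one-day schedule, because the response follows attachment and spreading. Plastic without tissue culture treatment limits spreading, but expect about half the splicing to remain.

Recovery between 9 and 24 hours has not been mapped. To justify a shorter wait, sample untreated cells at 3, 6, 9 and 24 hours and at your proposed treatment time, in three independent experiments. Treat only after splicing has settled back to the undisturbed level.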